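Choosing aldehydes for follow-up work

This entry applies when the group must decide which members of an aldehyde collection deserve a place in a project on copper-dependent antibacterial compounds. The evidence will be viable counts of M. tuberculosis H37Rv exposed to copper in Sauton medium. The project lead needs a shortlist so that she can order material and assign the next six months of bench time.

A shortlist drawn from a single addition schedule can omit the very compounds the project wants. Practical experience is that methylglyoxal, a sensitizer, protects if supplied early, while para-hydroxybenzaldehyde (pHBA), also a sensitizer, seems protective if supplied with copper.

1. Run each new candidate both 24 hours before copper and together with it, at a nontoxic dose. This matters most, because either timing alone can miss activity.
2. Draw both arms from one culture and add copper simultaneously, so that culture age cannot explain a difference.
3. Include fresh, nontoxic methylglyoxal with copper and 1.2 mM pHBA a day earlier, because these are established positives.
4. Use several copper levels, since the partly lethal range moves between runs. Match untreated and single-agent controls to each timing to isolate the combined effect.
5. Plate after 10 days at 37°C, and repeat independently so that one run does not decide an order.
6. Before dropping a double negative, check that copper-only plates are countable and vary dose and lead time, because the first conditions may be unsuitable.
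7. Record both outcomes, and shortlist every compound that reproducibly increases killing on either schedule.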